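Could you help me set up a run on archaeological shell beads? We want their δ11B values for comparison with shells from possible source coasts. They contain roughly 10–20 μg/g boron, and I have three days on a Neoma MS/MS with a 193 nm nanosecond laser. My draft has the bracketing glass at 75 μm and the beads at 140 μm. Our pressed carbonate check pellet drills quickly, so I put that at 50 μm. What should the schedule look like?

The most useful change is to replace your three diameters with one. On this setup, carbonate reads too high when its beam is wider than the one on the glass. You may have learned that extra material loads the plasma and lowers δ11B, as on older machines, but here the shift goes upward. Your small pellet spots would not reveal it, since undersized beams mainly cost precision.

1. Start with a clean skimmer cone, and clean it between sessions, because deposits add their own bias.
2. Find the diameter at which your lowest-boron bead gives around 40 mV of 11B on 10^11 Ω amplifiers. That usually brings precision below 1‰. Try 50–80 μm, 4.5 J/cm² and 12 Hz first.
3. Give everything that diameter, to within 10 μm, and identical fluence, repetition rate and mode. Should the beads need a wider beam, widen it on the glass too and confirm accuracy again. Do not narrow it on the pellet to compensate for fast drilling, because balancing mass works less well here than keeping widths equal.
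4. On the first day, hold the glass beam fixed and measure a homogeneous carbonate three times each at smaller, equal and larger diameters. Work out bias(d) = δ11B(d) − δ11B(matched diameter) and plot it against (d/d_standard)². Expect little change below one and a climb above it. The session must resolve shifts under 1‰. Repeat with shallow transects, where a persisting rise argues against a pit-depth effect.
5. While running the beads, include secondary standards covering their textures and B/Ca ratios. Measured minus accepted values should fall within combined uncertainty and be unrelated to signal or B/Ca.

Please don't turn the plot into a correction for the beads. The upward trend is known from very few materials on a single instrument, and its steepness depends on material and mode. Check its direction and size again if the tuning or laser changes.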